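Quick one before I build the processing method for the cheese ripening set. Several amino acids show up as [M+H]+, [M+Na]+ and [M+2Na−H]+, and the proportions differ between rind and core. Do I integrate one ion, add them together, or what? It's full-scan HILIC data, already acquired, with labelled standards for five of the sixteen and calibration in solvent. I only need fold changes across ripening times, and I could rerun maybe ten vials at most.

Integrate all three separately, but use [M+H]+ for your results, divided by the same ion of the labelled standard for the five that have one. The label corrects for both suppression and adduct shifts. Summing isn't automatically a fix, because the ions respond differently and a sum can't recover signal lost to suppression.

For the other eleven, let those five guide you. Their labelled standards were presumably added at a constant amount, so see whether [M+H]+ or the sum stays steadier across ripening times and locations, and use the steadier measure throughout. Borrow a labelled standard only if it elutes nearby and shows a similar adduct pattern.

Calculate fold changes within rind and core separately. Solvent calibration won't correct the matrix difference, and salt migrates during ripening, so also plot each compound's sodium adduct fraction against time. If it's flat, that supports your fold changes. If it drifts, treat small changes cautiously. Don't read raw [M+2Na−H]+ areas as a salt gauge, since more sodium may shrink them through suppression, particularly for polar amino acids eluting after it. With a formate mobile phase, track the sodium formate cluster at m/z 226.95 instead.

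I'd spend the reruns on early and late samples from both rind and core, each at the original strength and diluted fivefold, plus a blank and a standard. If the fold changes agree at both dilutions, matrix effects are unlikely to be driving them. Where they disagree, report that amino acid as semiquantitative.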